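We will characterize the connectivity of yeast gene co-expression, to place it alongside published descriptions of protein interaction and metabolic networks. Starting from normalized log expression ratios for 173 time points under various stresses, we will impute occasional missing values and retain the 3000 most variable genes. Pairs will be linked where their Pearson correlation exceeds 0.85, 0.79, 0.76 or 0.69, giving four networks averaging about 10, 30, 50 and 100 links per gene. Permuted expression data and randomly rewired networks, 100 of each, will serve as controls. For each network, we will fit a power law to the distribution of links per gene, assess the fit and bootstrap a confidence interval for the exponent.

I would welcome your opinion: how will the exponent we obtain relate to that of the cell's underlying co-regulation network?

The central issue is what a link represents. Correlation is largely transitive: if two genes closely follow the same regulator or stress programme, they also correlate with each other. A programme driving 300 genes can therefore produce a near-clique in which each has up to 299 links, even if each has only one regulatory input. The regulator may be absent altogether, since many yeast stress factors are controlled by phosphorylation or localization.

Links per gene will thus mainly reflect the size of a gene's response group and the strength of its signal relative to noise. This matters greatly here, because the general stress response moves hundreds of genes together, merging groups with different regulators. Selecting the most variable genes favours those same groups. Lowering the threshold merges them further, so the fitted exponent will probably shift across your four networks, and a power law may fit poorly.

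The controls cannot resolve this. Permutation shows that the correlations exceed chance, while rewiring either preserves the degree distribution exactly or replaces it with an uninformative random one. Bootstrapping measures precision only. Simulating expression from known networks and applying your pipeline would show how much of their structure survives.

Your exponent will have no dependable relationship to that of the underlying co-regulation network. Report it as a description of co-expression under these stresses at each threshold, without treating it as equivalent to protein interaction or metabolic exponents.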